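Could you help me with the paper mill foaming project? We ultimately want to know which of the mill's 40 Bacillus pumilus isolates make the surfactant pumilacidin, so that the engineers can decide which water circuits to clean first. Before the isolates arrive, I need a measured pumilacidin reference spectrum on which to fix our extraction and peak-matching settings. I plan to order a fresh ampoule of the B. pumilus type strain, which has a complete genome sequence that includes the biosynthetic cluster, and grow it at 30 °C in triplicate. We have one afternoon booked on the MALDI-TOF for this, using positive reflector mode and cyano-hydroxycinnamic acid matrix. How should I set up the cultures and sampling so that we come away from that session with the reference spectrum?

What must be true for this afternoon to succeed? I need pumilacidin on the target plate, and nothing stated shows that the type strain makes it.

Doesn't the genome settle that? It shows capacity, but production also requires expression of the cluster and activation of the synthetases by a phosphopantetheinyl transferase. A fresh ampoule limits laboratory drift but cannot repair an inherited defect. I don't know that this strain has one, but all three replicates would share it, and a blank spectrum would not distinguish absent product from failed extraction.

Could the method be at fault instead? I doubt it. Growth at 30 °C is reasonable, and your matrix and mode suit these lipopeptides. Sampling several times, from both cells and supernatant, should cover late or cell-bound production.

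How would I grow and sample? I would use three independent, well-aerated Landy medium cultures per strain, sampled at 24, 48 and 72 hours alongside uninoculated medium. I would extract the cells with methanol, acidify the supernatants to pH 2, chill them overnight and extract those precipitates with methanol too. Everything should be ready beforehand for spotting neat and diluted tenfold.

What should appear? I expect homologues spaced 14 Da apart at roughly m/z 1,030 to 1,130, largely as sodium and potassium adducts. Surfactins overlap this range, so mass alone will not prove identity.

So what would I commit to? I would run that schedule with one precaution: obtain a strain with chemically confirmed pumilacidin production, ideally with some verified extract, and grow it alongside under its established conditions. Fix your settings on that material and treat the type strain as an unknown. I am fairly confident this will deliver your reference, whereas I cannot predict success with the type strain alone.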